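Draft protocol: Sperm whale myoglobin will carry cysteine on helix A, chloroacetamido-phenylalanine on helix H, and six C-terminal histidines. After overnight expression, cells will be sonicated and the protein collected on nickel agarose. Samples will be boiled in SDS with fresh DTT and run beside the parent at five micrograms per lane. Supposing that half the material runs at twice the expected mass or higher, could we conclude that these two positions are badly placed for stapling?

Comments: Ordinary disulfide dimers would be most readers' first thought, but boiling with DTT removes those. The weakness is that a property of the design is being inferred from a single way of preparing it. When a molecule can bond either to itself or to another copy, finding linked copies tells you which reaction occurred, without telling you whether design or handling favoured it.

Your handling includes a His tag and nickel purification, which in myoglobin can produce dimers and oligomers even where the staple is well placed. The tag might attack the electrophile, or the resin might crowd chains together, but the cause has not been established. Heavy bands therefore would not justify your conclusion, and you might abandon a sound pair. Judge it on untagged protein, as follows.

1. Insert a TAA stop before the tag, keeping both staple positions unchanged.
2. Lyse in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0, and load onto SP Sepharose.
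3. Elute with a gradient to 500 mM NaCl, checking fractions for truncated protein.
4. Concentrate the pool, leave it overnight near pH 8.5, and exchange into 50 mM potassium phosphate, pH 7.0.
5. Estimate the stapled, parent-like and dimeric fractions by densitometry, and confirm the monomer's 36 Da mass loss before deciding about the site.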